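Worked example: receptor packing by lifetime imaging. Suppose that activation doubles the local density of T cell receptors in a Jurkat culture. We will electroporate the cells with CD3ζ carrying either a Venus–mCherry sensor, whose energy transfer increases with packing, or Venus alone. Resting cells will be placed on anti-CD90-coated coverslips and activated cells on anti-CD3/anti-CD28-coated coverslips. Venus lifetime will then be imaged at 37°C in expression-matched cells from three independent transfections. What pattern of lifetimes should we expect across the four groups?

Energy transfer gives excited Venus an additional route for decay, so closer packing of donors and mCherry acceptors shortens its lifetime. Lifetime measurements of transfer are best established with fluorophores in uniform solution, and rely on the donor's unquenched lifetime staying constant. In Jurkat cells, Venus faces buffered cytoplasm and its chromophore is shielded by the protein barrel. Activation might slightly change the local refractive index, but the likely shift is roughly a few hundredths of a nanosecond, and the Venus-only groups would reveal it. Clustering Venus alone permits transfer between identical fluorophores, which depolarizes emission but leaves lifetime essentially unchanged.

Imaging on coated glass also borrows an assumption from adherent cells, namely that attachment leaves the process of interest undisturbed. T cells respond to surfaces, and cross-linking CD90 can promote signalling, particularly in mouse T cells with costimulation. To erase the contrast, however, anti-CD90 would have to pack receptors almost as effectively as direct ligation with anti-CD3 and anti-CD28. It does not bind the receptor, so a modest rise in baseline is the most that is likely. The stipulated doubling would still leave a clear difference.

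Finally, a density sensor needs enough labelled neighbours within several nanometres, and endogenous CD3ζ dilutes the tagged chains. This limits the size of the response, but transfected CD3ζ is generally well expressed, and expression matching makes the dilution comparable between groups.

The expected order is therefore resting Venus-only approximately equal to activated Venus-only, both near 3 ns, followed by a shorter lifetime for the resting sensor and the shortest for the activated sensor. The resting sensor is already quenched by baseline transfer. Activation should shorten it further, perhaps by roughly 0.1–0.3 ns, most visibly in receptor clusters. The exact change depends on sensor geometry, and doubling the density will not halve the lifetime.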